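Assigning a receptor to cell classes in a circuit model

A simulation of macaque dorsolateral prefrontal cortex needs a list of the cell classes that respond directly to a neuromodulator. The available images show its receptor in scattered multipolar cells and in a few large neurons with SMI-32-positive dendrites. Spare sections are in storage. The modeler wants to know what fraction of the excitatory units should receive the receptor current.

The usual shortcut converts SMI-32 overlap into a pyramidal fraction, but SMI-32 also marks some large multipolar neurons that are probably interneurons. They could make up the entire overlap, in which case the model would place on excitatory cells a current that belongs on inhibitory ones. Establish identity before setting the parameter.

1. Inspect unmistakable pyramidal neurons. If they lack the receptor, doubt the exceptions.
2. Connect double-labeled dendrites to cell bodies in confocal stacks. Require a pyramidal soma with a dominant, pia-directed apical dendrite. Record evenly radiating cells as multipolar, and leave detached processes unassigned.
3. Stain spare sections from that area for the receptor with neurogranin or CaMKIIα. Genuine pyramidal expression should appear again. If the receptor antibody must change, verify that it still reveals the large cells.

Base the excitatory fraction only on expression supported by both shape and marker. If both point away, omit that current and list the cells as probable interneurons. If they conflict, simulate both assignments. No measured frequency for these cells is available to use as a correction.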